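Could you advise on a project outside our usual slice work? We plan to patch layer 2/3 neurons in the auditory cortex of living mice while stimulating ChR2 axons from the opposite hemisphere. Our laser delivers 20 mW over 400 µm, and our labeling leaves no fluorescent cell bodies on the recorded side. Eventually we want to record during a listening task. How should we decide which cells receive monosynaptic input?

Most people would first worry about local opsin-expressing neurons imitating the long-range input, but you have none on that side. I would think more about the move from isolated tissue to a whole animal. A familiar test carries assumptions about how much blocker is enough and what survives it, and these can fail when the preparation changes.

Your slice habits will suggest micromolar TTX to silence release, followed by 4-AP to restore direct responses. On the brain surface, that dose might leave deep neurons spiking, so that you overcount connected cells. You may also be adding a convulsant for nothing. In mouse motor cortex in vivo, strongly illuminated axons still produce direct EPSPs in TTX alone, while indirect ones disappear. The reason for the difference is unknown, so treat this as something to verify in auditory cortex.

Record baseline responses to 2 ms pulses at your full 20 mW. Put 1 mM TTX on the surface, without 4-AP, and wait until injected current cannot make the cell fire. Repeat the stimuli and score persisting EPSPs as direct. In a few cells, check that glutamate antagonists abolish what remains. Consider 4-AP only if a known direct pathway fails despite good light and expression.

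After roughly 15 cells, compare the pre-drug latencies of the two groups. I'd expect a boundary near 5 ms. If they overlap substantially, stay with TTX. Otherwise, keep the illumination fixed and classify cells during the task by latency alone.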